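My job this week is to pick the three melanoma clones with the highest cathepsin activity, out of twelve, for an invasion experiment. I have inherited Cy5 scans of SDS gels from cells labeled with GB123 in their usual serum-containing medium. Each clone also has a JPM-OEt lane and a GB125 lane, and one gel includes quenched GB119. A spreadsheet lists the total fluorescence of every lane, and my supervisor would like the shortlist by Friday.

First I must go back to the scans and measure the cathepsin bands alone, leaving out the band near 66 kDa. That is where serum albumin runs, and non-quenched Cy5 probes can label it without their warhead in a way that survives SDS-PAGE. Sorting the spreadsheet could reward whichever clones carried the most albumin into the lysate.

I can check this from the lanes I already have. The upper band should be strong with GB123 and with the inactive amide GB125, remain after JPM-OEt, and be faint with GB119. Finding it in the amide lanes would give me no reason to think the tubes were mixed up.

For each clone, I will box the bands at about 24–35 kDa that JPM-OEt suppresses and GB125 does not label. I will subtract local background, correct for loading and rank those values, rerunning the leaders together if they came from different gels. Knowledge of this background is only qualitative, so I will measure its share in each lane instead of applying a fixed correction.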